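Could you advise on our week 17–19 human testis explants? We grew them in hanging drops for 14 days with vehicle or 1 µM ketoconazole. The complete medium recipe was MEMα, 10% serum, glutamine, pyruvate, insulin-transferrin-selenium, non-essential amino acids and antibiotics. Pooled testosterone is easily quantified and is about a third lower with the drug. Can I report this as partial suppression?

Yes, you can. A modest effect would be suspect if the base medium contained hCG, which can mask ketoconazole's action and belongs in a separate stimulation arm. Your recipe has none, and tissue this old makes enough testosterone by itself to show inhibition.

Go ahead with the ordinary analysis. Compute 100 × (1 − treated/mean vehicle) within each fetus and run a paired test. A reduction of that size is reasonable at this age. Results are mixed across laboratories, so check that the direction holds across your own donors.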